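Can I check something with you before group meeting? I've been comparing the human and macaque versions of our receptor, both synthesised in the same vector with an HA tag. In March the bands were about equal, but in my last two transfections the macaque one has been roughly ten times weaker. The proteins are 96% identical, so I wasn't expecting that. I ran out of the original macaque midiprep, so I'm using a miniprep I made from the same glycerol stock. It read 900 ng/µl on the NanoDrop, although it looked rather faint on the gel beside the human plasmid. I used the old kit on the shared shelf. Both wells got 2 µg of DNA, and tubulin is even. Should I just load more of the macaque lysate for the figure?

No, loading more would hide what is probably a DNA problem. A high NanoDrop reading with a faint gel band suggests that the macaque well got much less than 2 µg of plasmid. My bet is RNA carryover, because the RNase A in an old kit's resuspension buffer loses activity, and RNA also absorbs at 260 nm.

Measure both preps with a dsDNA dye assay such as Qubit, or linearise a nominal 200 ng of each and compare them on a gel. A fuzzy patch near the bottom or an A260/280 above about 2.0 would support RNA. Miniprep endotoxin or salt could also be lowering transfection, so correcting the concentration may not fully fix it.

I'd make fresh midipreps of both plasmids side by side, from single colonies with a fresh kit, then repeat with a little GFP plasmid in each well. Even tubulin only shows equal loading, whereas GFP checks transfection. If the gap persists, sequence the whole macaque plasmid in case it changed during regrowth.

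For group meeting, show the March blot and say that the two later repeats used a suspect prep and are being redone. There's no good evidence of a species difference so far.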